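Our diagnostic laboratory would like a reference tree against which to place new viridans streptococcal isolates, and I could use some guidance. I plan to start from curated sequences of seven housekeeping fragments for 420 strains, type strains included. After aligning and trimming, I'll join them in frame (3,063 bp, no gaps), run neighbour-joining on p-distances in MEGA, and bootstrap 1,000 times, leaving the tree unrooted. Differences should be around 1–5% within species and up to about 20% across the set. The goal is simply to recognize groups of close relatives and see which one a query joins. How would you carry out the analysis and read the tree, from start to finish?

I begin with what this tree measures, which is the fraction of mismatched sites. Repeated substitutions hide some change, but how much? A Jukes–Cantor correction turns 5% into about 5.2%, and 20% into about 23%. Unequal rates among sites would enlarge that correction, but it mainly stretches deep branches. Close relatives differ at roughly 30–150 sites, where little is hidden, so another model or algorithm should seldom change well-separated clusters.

Recombination could also make unrelated strains look similar. One imported fragment is only about a seventh of the alignment, so I would expect it to push a strain toward a cluster's margin more often than into another species. If there were no real groups, I would see continuous distances, weak support and conflicting loci.

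So I would proceed as planned. I would check orientation, reading frame and absence of internal stops, concatenate in a fixed order, and run neighbour-joining in MEGA on nucleotide p-distances using all codon positions and 1,000 bootstraps. I would name clusters by their type strains and record distances within and between them, ignoring deep branching order and inferring no ancestry from the unrooted drawing.

For each query, I would trim identically, add it and rebuild. I would assign it when it falls inside a supported cluster, ideally above about 90%, at distances typical of that species. I would avoid a universal cutoff, because S. mitis is diverse and lies close to pneumococci. Marginal or long-branched queries would get individual gene trees and remain unassigned if those do not resolve them.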